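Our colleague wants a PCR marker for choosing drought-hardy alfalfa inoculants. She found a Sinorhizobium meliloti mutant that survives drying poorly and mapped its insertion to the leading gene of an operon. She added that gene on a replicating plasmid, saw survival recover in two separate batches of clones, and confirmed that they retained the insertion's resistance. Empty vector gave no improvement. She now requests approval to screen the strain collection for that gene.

The screen should wait, because it may target the wrong gene. If the insertion silenced the later genes, a single crossover with the plasmid could restart them while leaving resistance intact. Empty vector lacks the sequence to do this, and both batches could be affected throughout. Support for this mechanism is limited, so her own clones must decide the matter.

She should repeat the drying assay with wild type, mutant, vector control and rescued clones, sampling those same cultures for downstream RT-qPCR. She should also test for integration with vector-to-chromosome PCR, and for repair with chromosomal primers outside the cloned fragment.

If survival recovers while the later genes stay silent, her gene suffices for rescue and is a reasonable candidate marker. If their expression returns, she has implicated only the operon, although her gene may still matter. She should then complement an unmarked in-frame deletion from a distant site with minimal shared sequence, or supply only the later genes to her mutant, and recheck expression before choosing a target.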